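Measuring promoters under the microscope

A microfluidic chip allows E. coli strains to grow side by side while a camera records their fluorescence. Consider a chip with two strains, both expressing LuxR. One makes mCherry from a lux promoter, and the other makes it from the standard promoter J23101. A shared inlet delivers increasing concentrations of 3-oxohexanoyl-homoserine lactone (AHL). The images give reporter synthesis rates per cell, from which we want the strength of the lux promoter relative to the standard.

Feed the reference through a separate inlet carrying solvent without AHL, and divide every test synthesis rate by that single reference rate. LuxR and AHL together can repress J23101, so a shared supply can shrink the denominator even while cells grow normally. Losing a fraction r inflates the ratio by 1/(1 − r), potentially severalfold at tens of micromolar AHL and less at lower doses. Evidence for this repression is limited, so keep an AHL-fed reference chamber purely as a check, estimating r = 1 − (rate with AHL)/(rate without AHL).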